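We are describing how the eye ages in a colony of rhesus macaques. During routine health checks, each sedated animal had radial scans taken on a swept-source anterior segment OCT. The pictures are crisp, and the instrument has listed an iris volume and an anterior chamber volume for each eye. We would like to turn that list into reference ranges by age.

Start from what the light does. Melanin weakens the beam as it crosses the iris, so little returns from the root and back surface, however crisp the picture. At the pupil, iris and lens merge. Software following visible edges therefore tends to enclose too little iris.

Now rotate that outline. With N evenly spaced full-width slices, each half-slice sweeps through π/N radians. An area A, with its centroid r from the axis, contributes (π/N)Ar, giving V ≈ (π/N) Σ(A × r) over 2N halves. The root has the largest r, so losing it costs most.

It follows that you should first redraw the root out to the ciliary body junction on every slice. Then restore the pupil margin and posterior pigment epithelium, correct the angle apex and lens surface, get a colleague's review, and recompute.

Human iris readings can run up to about a tenth low, with the chamber only about 1% high. Those sizes are not established for macaques, so correct a subset spanning your ages and derive an offset from the paired differences before setting ranges.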